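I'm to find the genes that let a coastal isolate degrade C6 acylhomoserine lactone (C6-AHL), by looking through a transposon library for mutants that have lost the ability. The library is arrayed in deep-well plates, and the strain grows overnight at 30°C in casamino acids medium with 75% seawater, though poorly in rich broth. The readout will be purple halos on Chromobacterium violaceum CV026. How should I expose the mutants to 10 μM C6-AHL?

What I'm hunting is the rare well in which the signal survives. That only works if the cells are the sole route by which it can be lost. With a second route open in every well, removing the first changes nothing that I can see.

The easy method would be to add AHL to the growing cultures. But this seawater medium, like seawater R2A, can leave no CV026 halo from 10 μM C6-AHL after 24 hours, even when sterile. Every mutant would still look like a degrader, including those I want. I'd finish the library empty-handed and perhaps decide that the gene was essential or redundant. It might be alkaline ring opening, or it might be an effect on the biosensor. As nobody knows, getting rid of the medium is safer than modifying it.

So growth and exposure will be separate steps. I'll grow the mutants until turbid, pellet 0.5 mL, draw off all the medium and wash once in phosphate-buffered saline (PBS). Each pellet goes into 0.5 mL of PBS with 10 μM C6-AHL, shaken overnight at 30°C. Before committing the library, I'll run the parent and cell-free PBS with AHL this way. The parent should lose the halo, and the cell-free sample should give a strong one. If so, both go on every plate.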